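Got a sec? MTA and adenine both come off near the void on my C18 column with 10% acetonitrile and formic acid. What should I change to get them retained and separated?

Drop the starting organic to about 2% and replace the formic acid with 10 mM ammonium acetate at around pH 5.5 to 6. In formic acid both compounds are largely protonated, and 10% acetonitrile is already too strong for adenine. At the higher pH they are mostly neutral and retain much better.

For a 150 × 4.6 mm column, I'd run 1 mL/min, hold 2% methanol for 3 minutes, ramp to 50% over 12 minutes, then wash and re-equilibrate with at least ten column volumes. Adenine should elute first, with MTA well behind it. Detect at 260 nm, and inject each standard alone to assign the peaks. The buffer is also suitable for MS. Use an aqueous-compatible C18 if you have one, since conventional phases can lose retention in nearly pure water.

Check your sample solvent as well. A methanol or acetonitrile extract can carry both compounds straight through, so dry it down and redissolve in starting buffer, then inject 5 to 10 µL. Neutralise acid extracts promptly and keep them cold, because MTA can hydrolyse to adenine in strong acid.

If they still elute early, inject a small amount of standard made up in water. Good retention then means the sample solvent or matrix is responsible. If even MTA stays at the void, flush with 100% acetonitrile to rewet the phase, re-equilibrate, and try caffeine as a test compound. Poor retention of that too points to a worn column or the pump delivering the wrong mixture.

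Should adenine remain too close to the front for your samples, switch to an amide HILIC column, running from 90% to about 60% acetonitrile with 10 mM ammonium acetate and injecting in high acetonitrile. For UV-only work, about 5 mM heptanesulfonate in phosphate at pH 3 is another good option, though you should dedicate a column to it.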